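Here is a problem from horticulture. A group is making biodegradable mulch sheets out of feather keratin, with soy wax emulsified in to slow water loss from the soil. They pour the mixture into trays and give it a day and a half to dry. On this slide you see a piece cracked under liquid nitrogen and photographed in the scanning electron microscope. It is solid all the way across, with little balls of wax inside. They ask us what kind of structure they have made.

You probably want to answer "a dispersion". But what is that microscope seeing? It sees the landscape of a break covered in metal. Wax and protein can run together in that landscape without a boundary. You could have a waxy skin on each side and still get this slide.

So we give the wax a color. Stir in Sudan III before you emulsify, and make the sheets exactly as before. Keep a vial of that emulsion at the drying temperature for at least the same day and a half. If red cream collects, take it as a warning.

Now comes the part I most want you to remember. Cut across the sheet and put it under a light microscope, with differential interference contrast, at around 200 times. Is the red everywhere, or is it concentrated along the edges? Put a sheet without wax beside it so that an optical halo doesn't fool you.

Next, go back to the electron microscope, at 1000 to 2500 times, and look straight at each face. Yes, the tray side too! Wax floats in your vial, yet the bottom layer can be the thicker one. Move around, because deposits are often patchy. You're hunting for porous crust or unevenly coated protein particles.

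Finally, compare contact angle, gloss and water vapor permeability with the plain sheet. Treat those as backup, since chemistry and roughness change them too. And don't relax just because surface infrared shows no wax carbonyl peak. That can happen with layers present.

What do you tell the group? With red bands and internal globules, say partly stratified, with some wax dispersed. With red throughout and surfaces that agree, say dispersed. With today's slide alone, say that no layers were resolved but either face could be enriched, and promise nothing about emulsion stability.

The evidence behind this caution is slim, and keratin may behave differently. Quicker drying, smaller droplets or an emulsifier might keep everything mixed. You find out by looking.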